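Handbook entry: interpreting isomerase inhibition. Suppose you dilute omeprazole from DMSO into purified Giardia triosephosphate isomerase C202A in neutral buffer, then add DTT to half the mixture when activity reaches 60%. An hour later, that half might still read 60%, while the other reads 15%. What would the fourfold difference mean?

It would mean that inactivation had stopped. With unacidified omeprazole, DTT gives this enzyme back neither activity nor thiols.

1. Compare activity with its value just before DTT, because only a rise shows reversal.
2. Handle drug-free enzyme identically, because handling can shift readings.
3. Count thiols before and after 15 minutes in 5 mM DTT, to see whether cysteines are freed. Spin and desalt, since precipitate and DTT interfere, then use 1 mM Ellman's reagent in 5% SDS.
4. If neither measure recovers, record the enzyme as still modified.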